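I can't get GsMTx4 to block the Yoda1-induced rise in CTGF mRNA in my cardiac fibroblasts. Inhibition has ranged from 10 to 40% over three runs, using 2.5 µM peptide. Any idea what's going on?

My best bet is that GsMTx4 is being outmatched. It acts through the membrane to make PIEZO1 harder to open, while Yoda1 makes opening easier, so partial block at 2.5 µM is unsurprising. In order of likelihood, I'd consider these causes:

1. There is too much Yoda1 for the peptide. Titrate Yoda1 from 0.5 to 5 µM and take the lowest dose giving reliable induction. Add 5 µM GsMTx4 30 minutes beforehand and keep it present.
2. You are losing active peptide, which could explain the variability. Use fresh, single-use aliquots in low-binding tubes, treat in low-serum medium, and harvest at one to two hours.
3. Baseline CTGF is shifting. It responds strongly to density, serum and stiffness, so match passage and confluence, serum-starve overnight, and include DMSO and peptide-only controls.
4. Some induction is independent of PIEZO1, particularly at high Yoda1 doses.

The quickest way to separate these is a calcium assay across your Yoda1 doses, comparing no peptide, old peptide and fresh peptide. Block only at low Yoda1 points to dose, while block only with fresh peptide points to your stock. If calcium is blocked but CTGF still rises, look at the last two causes.

If inhibition stays partial, switch to PIEZO1 siRNA for 48 to 72 hours. That is stronger evidence anyway, because GsMTx4 also inhibits other mechanosensitive channels.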